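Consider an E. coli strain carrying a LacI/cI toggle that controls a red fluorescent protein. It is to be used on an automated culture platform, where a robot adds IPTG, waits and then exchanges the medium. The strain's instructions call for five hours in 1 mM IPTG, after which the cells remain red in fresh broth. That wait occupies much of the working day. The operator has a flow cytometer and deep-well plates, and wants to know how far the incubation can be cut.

Test higher IPTG concentrations and shorter incubations in the same plate. Assign 1, 2.5, 5 and 10 mM to the rows, and 15 minutes, 30 minutes, one hour and five hours to the columns. Trimming the wait at 1 mM reveals only what that dose can do. Several times more inducer may reduce hours to tens of minutes, probably by disabling LacI more promptly, although the gain must be measured for each strain.

After each pulse, wash twice and allow several doublings in plain medium. Count the cells that are brighter than an uninduced reference. Confirm that growth is normal and that a pulsed version without the feedback repressor goes dark.

In each row, mark the earliest well that meets the required fraction of red cells. Add stronger doses until they bring no improvement or harm growth, accepting that some cells may never switch. Then try intermediate times and confirm that the state lasts through a platform run. Record the chosen incubation with its concentration, its switched fraction and the delay between washing and reading.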